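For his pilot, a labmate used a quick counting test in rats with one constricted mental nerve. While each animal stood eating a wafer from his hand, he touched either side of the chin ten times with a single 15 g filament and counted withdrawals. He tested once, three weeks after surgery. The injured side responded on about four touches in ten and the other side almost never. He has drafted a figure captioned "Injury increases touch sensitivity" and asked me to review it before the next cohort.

Counts like these can arise with no sensitisation at all. Feeding rats have average thresholds near 16–32 g, so an unchanged chin may respond to 15 g some of the time. Meanwhile, the uninjured side's threshold can roughly double after constriction, leaving it almost silent at that force. One filament on one day cannot separate this from real hypersensitivity, so the caption is unsupported.

He should keep the hand feeding, with about 12 days of training for uninterrupted eating, and make these changes:

1. Count fast withdrawals at 1.6, 2, 4, 8, 15, 26, 33 and 40 g, scoring sniffing turns as negative.
2. Run three preoperative sessions and include shams, holding wafers and approved fasting constant.
3. For each side, fit response probability against log force and read off the 50% point, flagging sides that never reach it.
4. Claim sensitisation only if the injured side's point drops relative to its baseline and to shams.

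Evidence for the opposite side's drift is thin and its cause unknown. Plotting that side over time will show whether it happens in his rats.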